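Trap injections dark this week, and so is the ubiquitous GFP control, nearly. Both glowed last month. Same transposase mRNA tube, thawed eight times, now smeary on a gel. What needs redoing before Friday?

Remake the transposase mRNA. A smear after eight thaws, with both constructs failing, points strongly to degradation, and the faint control is what you'd expect from unintegrated plasmid.

1. Today, linearise the template completely (NotI for the usual pCS2-based Tol2 plasmids), purify it, and transcribe about 1 µg with a capped SP6 kit for two hours at 37°C. Borrowing a proven aliquot is even quicker.
2. Treat with DNase, clean up by column or lithium chloride, and run a heat-denatured sample on a fresh gel. You want one sharp band.
3. Freeze single-use aliquots of 1 to 2 µl at −80°C, and discard the old tube and any mixes made from it. Replace the water and phenol red too.
4. By Wednesday or Thursday, inject the GFP control at the one-cell stage, using about 25 pg each of DNA and mRNA, alongside DNA alone. The next day, the mRNA group should show much broader fluorescence.

If it's still dim, incubate fresh mRNA with your plasmid for an hour at 37°C and run a gel. Smearing means RNase in the prep, so clean it with phenol and chloroform. If the RNA survives, recalibrate your drop to 1 nl and check the DNA concentration.

I wouldn't raise this week's trap embryos, as few are likely to transmit.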